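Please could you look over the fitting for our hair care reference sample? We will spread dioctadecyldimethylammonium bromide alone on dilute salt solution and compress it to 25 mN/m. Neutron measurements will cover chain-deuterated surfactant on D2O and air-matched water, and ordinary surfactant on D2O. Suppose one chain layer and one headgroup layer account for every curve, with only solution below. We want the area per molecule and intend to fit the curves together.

Fit them together as you intend. Sharing a structure needs extra scrutiny when any isotopic combination shows material beneath the monolayer. That arises in spread hyperbranched polyethylene imine/dodecyl sulfate films at 40 mN/m, where two combinations jointly give roughly 40% patch coverage and deuterated surfactant on D2O resolves none. Your sample is a lone surfactant with only solution beneath it, and one structure describes all its curves, so there is no patch coverage for them to disagree about.

Use a chain layer above a hydrated headgroup layer. Share thicknesses, roughness and hydration across the three curves, and give each its proper scattering length densities for surfactant and water. Constrain the layers to contain the same number of molecules, with two chains per headgroup.

Then calculate the area per molecule as A = V/(φd), where V is the combined volume of a molecule's two chains, φ is their volume fraction in the chain layer, and d is that layer's thickness. Report that area with the uncertainty from the joint fit.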